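To measure free cysteine in cells, chemists often cap it with a reagent and count the capped product. But some cysteine is loosely tied up with pyruvate, and as the free supply is consumed, that reserve lets go and is capped too. So remember that a method which collects from several pools overstates the one you asked about.

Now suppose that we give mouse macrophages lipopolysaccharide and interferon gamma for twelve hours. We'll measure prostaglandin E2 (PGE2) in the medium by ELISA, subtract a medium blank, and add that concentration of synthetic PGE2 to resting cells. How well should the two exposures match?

We are again trusting a capture reagent to take just one thing, and whatever else it takes raises the answer. The chemistry differs, but put the antibody in place of the cap, and the cells' other cyclooxygenase products in place of the reserve. Our resting cells may get too much, and we would exaggerate what natural PGE2 levels do.

These kits can read notably higher than mass spectrometry on activated macrophage medium, probably from cross-reactivity. Some labs see it and others don't, so test paired aliquots. Add 2–3 ng of deuterated PGE2-d4 per mL before extraction, and quantify by liquid chromatography with tandem mass spectrometry. Use that number for dosing, and keep the ELISA for following overall rises and falls.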